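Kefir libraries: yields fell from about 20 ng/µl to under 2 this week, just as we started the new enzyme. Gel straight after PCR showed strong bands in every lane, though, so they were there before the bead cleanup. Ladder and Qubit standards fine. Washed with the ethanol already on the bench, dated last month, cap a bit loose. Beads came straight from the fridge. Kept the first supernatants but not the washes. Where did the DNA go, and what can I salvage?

My best bet is that the DNA went out with the washes. Loosely capped ethanol weakens over a month, and once it falls much below 70% it starts eluting DNA from the beads. The strong bands largely clear the enzyme of failing to amplify.

The next possibility is that the DNA never bound. Cold beads are viscous and easy to under-pipette or leave poorly resuspended, and a new PCR buffer can also shift binding. Less likely, it's still on the beads because they were overdried.

To tell these apart, run 5 to 10 µl of a few saved supernatants on a gel beside any leftover PCR product, allowing for dilution. The salt and PEG may distort the lanes. A clear band means binding failed, while no band points to the washes or elution. If you still have the beads, resuspend them in 20 µl of 10 mM Tris at pH 8 to 8.5, warm at 37 °C for ten minutes and Qubit the eluate.

If the DNA is in the supernatants, add fresh beads at about one original PCR volume and repeat the cleanup. The PEG already there raises the effective ratio, so check for primer dimers and clean again at 0.8× if needed.

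Anything in the washes is gone, but your eluates may be enough. For a 600 bp library, 1.6 ng/µl is about 4 nM, a usual pooling concentration. If they still need indexing, that PCR needs very little input. Indexed libraries that are too weak can take four to six cycles with P5 and P7 primers. Otherwise, repeat the PCR from your extracts.

Next time, warm the beads for 30 minutes, vortex well, wash twice with 80% ethanol made that day, and dry only until the shine goes. Try two spare reactions first, keeping every fraction until you've quantified them.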